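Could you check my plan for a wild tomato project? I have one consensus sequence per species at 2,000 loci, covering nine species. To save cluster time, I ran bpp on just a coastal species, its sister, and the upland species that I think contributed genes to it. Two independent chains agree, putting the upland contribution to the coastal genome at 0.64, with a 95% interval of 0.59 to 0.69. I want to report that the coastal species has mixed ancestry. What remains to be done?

Go ahead with your three-species analysis and finish the ordinary test.

Dropping species becomes a worry when single sequences suggest introgression of only a few percent. Support for such a faint signal can come and go with the species included and the other gene flow modelled, so it needs several species sets, including the full one. Your estimate is 0.64, and the interval shows that both parents contributed heavily. Events this strong appear much less vulnerable, so that expensive comparison is not called for.

Check the traces and effective sample sizes, and fit gene flow in both directions. With a uniform prior on the introgression probability φ, calculate the Bayes factor B ≈ 0.01/Posterior(φ<0.01), then repeat with 0.001 in both places. A value above 100 supports the event. If no samples fall below the cutoff, say so, since the exact value is then beyond what your chain can measure.

Report φ, its interval and the species used. If you want inexpensive replication, analyze two random halves of the loci.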